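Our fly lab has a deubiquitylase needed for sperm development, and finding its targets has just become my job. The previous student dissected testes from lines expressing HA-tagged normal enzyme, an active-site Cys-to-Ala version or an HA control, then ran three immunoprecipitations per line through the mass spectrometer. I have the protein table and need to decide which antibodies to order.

I shouldn't spend everything on proteins that prefer the dead enzyme. Its active site could be stuffed with free ubiquitin, leaving real targets bound only to the normal version. I'll compare each bait separately with the HA control, using twofold enrichment and a 5% false discovery rate, and pool both lists. Proteins found repeatedly with normal enzyme alone remain candidates. The blockage idea has little direct support, so I'll blot a pulldown for ubiquitin. Strong mutant-only bands at 8–17 kDa would put those candidates first on my order.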